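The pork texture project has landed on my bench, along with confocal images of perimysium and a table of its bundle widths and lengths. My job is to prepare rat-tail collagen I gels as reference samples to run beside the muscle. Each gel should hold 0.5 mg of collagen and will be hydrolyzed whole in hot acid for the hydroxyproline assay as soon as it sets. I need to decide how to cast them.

I must get an accurately known mass of collagen into each vial, because every recovery figure will depend on it. I will confirm the stock concentration, neutralize it on ice, bring it to 2 mg/mL and dispense 250 µL straight into each hydrolysis vial with a positive-displacement pipette.

The perimysium images made me wonder about fiber size. That becomes a problem when a gel has to reproduce the tissue's architecture, say for cells to crawl along. Plain collagen is much too fine then, and cold gelation is unlikely to close the gap. For that job I would use 8 kDa polyethylene glycol at 100% fractional volume occupancy and 37 °C, since heavier grades give smaller fibers.

These gels, though, go directly into hot acid. Hydrolysis reduces thick bundles and thin fibrils to the same amino acids, so the hydroxyproline content depends on how much collagen I added.

Ordinary casting is therefore right. I will let the gels set at 37 °C, include a buffer blank and process everything alongside the pork.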